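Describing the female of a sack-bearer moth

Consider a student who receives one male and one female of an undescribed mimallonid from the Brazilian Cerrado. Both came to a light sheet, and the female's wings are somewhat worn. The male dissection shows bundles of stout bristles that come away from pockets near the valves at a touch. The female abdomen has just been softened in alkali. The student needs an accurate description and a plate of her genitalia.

The readily detached bristles are the telling detail. A wild female may have received some during mating and may hold them in pouches flanking the papillae anales. The familiar sequence of cleaning, extending and photographing can destroy this evidence, since extension by itself may drive out most of the contents.

The retracted condition must therefore be photographed first. Using separate equipment for each sex, immerse the abdomen in clean water and prepare publishable ventral and dorsal stacks without brushing, squeezing or flushing it. Record the filling of each pouch. Extend the segments with slow rearward brush strokes, preserve the discharge from each side in its own microvial, and repeat the views. Compare the saved setae in size and shape with the male's bristles and the female's own covering. Finish by cleaning, staining lightly and storing everything in glycerol.

The plate should show both conditions whenever they differ. Observations remain too sparse to say how common the loss is. Matching setae point to transfer without revealing its function, and an empty pouch is no proof of virginity.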